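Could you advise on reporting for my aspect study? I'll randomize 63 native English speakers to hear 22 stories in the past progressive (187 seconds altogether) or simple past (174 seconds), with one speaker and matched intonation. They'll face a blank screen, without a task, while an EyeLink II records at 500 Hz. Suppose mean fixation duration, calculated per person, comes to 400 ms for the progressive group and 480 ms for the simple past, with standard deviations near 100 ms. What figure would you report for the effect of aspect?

What the tracker gives me is the time the eyes rest between saccades. A longer recording collects more fixations, which would matter for a count or for total distance travelled, but it does not by itself alter their mean duration. If aspect did nothing, I would expect about the same mean in both groups.

Could the extra 13 seconds matter because people grow restless? Ignoring saccade time, 174 seconds at 480 ms gives roughly 360 fixations, and 187 seconds at 400 ms gives roughly 470. If the groups behaved identically until the extra time began, I would have to fit over 100 fixations into those 13 seconds, at about 120 ms each. That is an implausible change in someone listening quietly. Cutting off fixations at story boundaries also seems minor, since the stories average about 8.5 and 7.9 seconds and both groups have the same number of boundaries.

I also wonder about blinks or tracking noise splitting long fixations into short ones. That would need to create about 20% more fixations in one group, and with random allocation, the same screen and the same parsing rules, I see no reason for such an imbalance.

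I would report the difference as it stands: mean fixations were 80 ms shorter with the past progressive, 400 versus 480 ms. With about 31 or 32 people per group, the standard error is roughly 25 ms, giving a 95% confidence interval of about 30 to 130 ms and a Cohen's d of about 0.8. I would state both recording lengths in the methods and make no adjustment for them.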